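Matching X-ray spectra on and off a leaf's metal hotspots invite the conclusion that the metal is bound alike everywhere. Yet a narrow beam gets usable spectra only from enriched points. Dilute tissue goes unread, possibly explaining why bulk samples can differ.

Two blank stains of a blood culture are similarly persuasive, although yeast may grow from it later. The cells are perhaps too sparse or clumped to appear in the drops examined. In each case, observations that seem to corroborate one another share a limitation.

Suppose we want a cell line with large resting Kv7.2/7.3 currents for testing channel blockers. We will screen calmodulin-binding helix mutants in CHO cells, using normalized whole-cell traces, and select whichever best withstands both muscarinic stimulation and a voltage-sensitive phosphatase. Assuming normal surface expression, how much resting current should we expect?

Like the paired spectra or stains, these screens leave the same thing unseen. Both follow current as PIP2 falls, and neither shows whether resting PIP2 was sufficient. One might expect a tight binder with a large current. Yet a doubly resistant mutant can need more PIP2 and deliver under half the wild-type current. Slow lipid exchange may be responsible, and how often this happens is unknown.

The screen therefore cannot predict resting current. Measure absolute density at +40 mV with and without PIP5K, which increases PIP2 supply, matching channel DNA and subunit ratios. Low basal density with full rescue marks a higher PIP2 requirement. Select for high basal density with little further gain, and assess decay and recovery separately.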